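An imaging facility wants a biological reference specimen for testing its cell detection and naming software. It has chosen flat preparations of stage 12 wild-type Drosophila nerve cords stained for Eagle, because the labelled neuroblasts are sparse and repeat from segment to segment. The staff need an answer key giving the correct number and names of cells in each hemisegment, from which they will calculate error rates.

The key follows from which cells generate signal. NB2-4, NB3-3, NB6-4 and NB7-3 give four per abdominal hemisegment, where NB6-4 is a glioblast. Thoracic hemisegments add an Msh-positive cell, provisionally NB3-4, giving 5 × 2 × 3 = 30 across T1 to T3. A uniform four-cell key would therefore penalise six correct detections. It would also reward misnaming, since the added cell stands where NB3-3 is expected. Co-stain for Msh and enter its Msh-negative lateral neighbour as NB3-3. How reliably all five appear remains uncertain, so verify each reference specimen manually.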